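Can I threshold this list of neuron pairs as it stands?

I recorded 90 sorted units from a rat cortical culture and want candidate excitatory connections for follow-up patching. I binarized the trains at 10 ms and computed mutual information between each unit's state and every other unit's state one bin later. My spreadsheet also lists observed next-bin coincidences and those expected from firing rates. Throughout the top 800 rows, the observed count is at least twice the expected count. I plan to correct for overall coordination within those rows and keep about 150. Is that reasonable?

Best answer: Yes, go ahead.

Such rankings mislead when many high scores come from one cell's spike predicting another's silence. Mutual information rewards those pairs too, although they are mostly unconnected. But every pair you are considering has more coincidences than expected, so each is positively correlated at the scored lag. Filtering by sign would remove none of them.

You can move straight to the correction you planned.

1. Raise the scores to the power that minimizes their skewness, so that a few extreme values do not dominate the fit.
2. For each pair from i to j, multiply i's mean outgoing score by j's mean incoming score, leaving that pair out of both means. This is its background. With only 800 rows, some units may have too few entries for a stable mean, so include other pairs with above-expected counts when estimating it.
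3. Regress the scores on background and keep the residuals. This discounts cells that score well with everyone.
4. Multiply the standard deviation of i's outgoing residuals by that of j's incoming residuals to get v. Divide each residual by sqrt(max(v, median v)).
5. Rank the results and choose a cutoff using simulated networks with firing like your culture's. Count the connections inferred at a fixed precision, such as 80%, after each correction, and try neighboring bin widths and lags. Judge recovery against synapses whose target fired at least once in the source's bin or the next.

Support for these corrections comes from a narrow family of model networks, so let your own simulations tell you whether 150 is a sensible number to keep. The list will miss inhibitory synapses and any that went unused during the recording, but it is a reasonable set of candidates to patch.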